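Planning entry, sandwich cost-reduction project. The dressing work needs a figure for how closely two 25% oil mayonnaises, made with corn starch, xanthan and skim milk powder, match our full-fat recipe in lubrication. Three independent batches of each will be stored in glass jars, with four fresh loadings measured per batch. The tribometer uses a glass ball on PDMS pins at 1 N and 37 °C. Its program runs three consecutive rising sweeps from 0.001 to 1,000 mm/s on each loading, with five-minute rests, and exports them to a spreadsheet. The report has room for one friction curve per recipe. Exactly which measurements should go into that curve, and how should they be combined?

The spreadsheet will hold thirty-six sweeps per recipe, and it helps to ask what the sample has been through before each one. The first sweep begins with mayonnaise much as it left the jar. The second and third begin with material that has already been rubbed at up to a metre per second and kept warm for longer. That can merge oil droplets, break swollen starch granules, drive off water and leave a film on the pins. Five minutes of rest may let xanthan recover, but it will not remake an emulsion.

Giving every recipe the same program does not cancel this. Full-fat mayonnaise gets its structure from packed droplets, while the cheaper recipes rely on thickeners, so they may break down differently. All three could also leave similar oil films and appear to match. Later sweeps might then agree beautifully while describing something nobody would eat.

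There is an argument for discarding the first sweep, because the contact may still be settling. At the very lowest speeds, the soft pins can also flex before the ball truly slides. However, that mainly affects the beginning of the curve, which can be trimmed, and it does not justify substituting worked material for fresh. Breakdown during the first sweep is acceptable, since each recipe starts intact and eating also shears food. Glass storage and testing at mouth temperature raise no particular concern.

Finally, four loadings from one batch tell you how repeatable the measurement is. Only separate batches tell you how repeatable the recipe is, so your sample size is three.

Use only the first sweep from each fresh loading, omitting initial points before steady sliding. At each speed, average the four friction coefficients within each batch, then plot the mean and standard deviation of the three batch means against logarithmic speed. Damage in later sweeps is an unproven risk, but I am fairly confident this best represents the products as eaten.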